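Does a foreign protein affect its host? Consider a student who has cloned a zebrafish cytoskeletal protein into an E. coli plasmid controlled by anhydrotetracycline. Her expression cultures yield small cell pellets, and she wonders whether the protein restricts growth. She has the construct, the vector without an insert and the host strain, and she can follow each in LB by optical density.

The time of induction can decide the answer. Anhydrotetracycline present from inoculation can inhibit cells bearing the insert-free vector while sparing the plasmid-free host. A harmful construct may then look no worse than its control.

Grow triplicate cultures to OD600 0.5 before dividing each between 0.2 µg/mL inducer and solvent. Count doublings over two hours as log2(final OD / OD at induction). The protein is inhibitory if induction costs the construct more doublings than it costs the vector.

Because this density is not widely validated, always confirm that induction leaves the vector's curve unchanged.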